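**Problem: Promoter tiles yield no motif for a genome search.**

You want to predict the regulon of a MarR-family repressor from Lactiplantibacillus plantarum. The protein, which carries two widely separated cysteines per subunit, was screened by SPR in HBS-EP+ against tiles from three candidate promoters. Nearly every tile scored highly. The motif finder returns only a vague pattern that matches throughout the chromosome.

**Possible cause:** The positive list may reflect oxidized protein. Even one cysteine per subunit can bridge dimers, and the extra mass can swamp sequence-specific signals. Adjusting the motif software cannot repair that input.

**Fix:** Before trying competitor DNA, higher salt or less protein, reduce the stock and rerun the same tiles with **fresh 1 mM DTT in both diluent and running buffer**. Hold other conditions fixed. If a few tiles now stand out, oxidation was the likely cause. Confirm them against unrelated DNA at 10, 100 and 1,000 nM, trim and align them, and search the genome with those sites only. Start later screens with DTT present.

**Check:** Support for this mechanism is slim, and some family members lose DNA binding when oxidized. Use mass photometry on untreated, peroxide-treated and reduced aliquots to see whether reduction removes heavier species.

**If it persists:** Look into charge-driven binding, aggregates and adsorption to the chip. Meanwhile, do not conclude that the repressor lacks a sequence preference or controls a huge regulon.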